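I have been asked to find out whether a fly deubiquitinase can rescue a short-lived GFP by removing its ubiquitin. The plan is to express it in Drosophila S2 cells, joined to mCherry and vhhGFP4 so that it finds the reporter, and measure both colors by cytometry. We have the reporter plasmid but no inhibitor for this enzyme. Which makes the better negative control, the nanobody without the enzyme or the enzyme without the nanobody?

Neither would let me claim catalysis. Free enzyme tells me whether recruitment helps, while the nanobody alone lacks the enzyme's bulk and binding surfaces. I need the entire fusion with its active site disabled.

In human 293T cells, dead truncated USP7 on this nanobody protects a GFP degradation reporter nearly as well as the working enzyme, and better than the nanobody alone. For a fly enzyme in S2 cells that is a risk I have to test, especially with no inhibitor as a cross-check.

The nanobody's R35Q variant makes the USP7 signal depend on catalysis while preserving useful recruitment, so it is worth cloning now. For both wild type and R35Q, I will make active, dead and no-enzyme constructs. I will add mCherry alone and free enzyme, then compare GFP within matching mCherry bins.

If the wild-type dead fusion stays near baseline, the tight tether can answer my question. If it glows, I will move to R35Q, and I will credit catalysis only if the active fusion clearly exceeds its dead partner.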